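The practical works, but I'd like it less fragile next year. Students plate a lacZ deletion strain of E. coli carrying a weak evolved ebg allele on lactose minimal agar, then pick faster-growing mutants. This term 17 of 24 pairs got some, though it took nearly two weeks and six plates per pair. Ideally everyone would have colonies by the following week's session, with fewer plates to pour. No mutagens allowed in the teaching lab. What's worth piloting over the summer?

I'd first pilot a small amount of a second carbon source in the lactose agar. It lets the lawn grow for several generations and then runs out, giving you more cells and more mutations per plate. The catch is that two weeks may reflect slow growth of the mutants, so restreak a few of this year's now. If they form colonies in two or three days, mutant supply is the problem. If they need over a week, go straight to testing more lactose or changing the strain.

1. Try glycerol at 0, 0.01, 0.03 and 0.1% alongside your usual lactose. You want a faint lawn with distinct colonies above it, as too much background hides them.
2. Cross that with inoculum size, using about 100 million and a billion washed cells per plate. Use several overnight cultures from separate colonies, because mutant numbers vary greatly between cultures. Giving each pair two different cultures spreads the risk.
3. In the same first round, try two and five times your usual lactose. A weak substitute enzyme can need more substrate than standard recipes supply, so modestly improved mutants may appear sooner. It may not help with Ebg, so check that this year's mutants grow faster on it and still stand out from the parent.
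4. Compare other starting alleles if you can get them, looking for one that needs just a single mutation to grow well. Check ebgR too, since poor induction can limit even a good enzyme and a constitutive background removes that obstacle.
5. Include IPTG at about 0.2 mM if you don't already. If lacI is intact, it induces the lactose permease, which Ebg strains may do poorly by themselves. X-gal at 40 µg/mL may also make mutants easier to spot.

Pour plates at about 30 mL and incubate them loosely bagged at your usual temperature. Screen with three plates per condition, then repeat the best on about twenty, using the students' protocol. Score the fraction with a mutant on day seven, confirmed by restreaking beside the parent. If 90% succeed, two independent plates per pair gives about 99% success, and you pour 48 instead of 144.

As insurance, start a few plates two weeks before the class and freeze a confirmed mutant, so that everyone has something to pick.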